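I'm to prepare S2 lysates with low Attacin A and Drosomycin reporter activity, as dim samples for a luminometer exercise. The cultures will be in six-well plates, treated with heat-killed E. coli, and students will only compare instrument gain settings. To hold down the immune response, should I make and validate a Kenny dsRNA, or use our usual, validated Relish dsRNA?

A reagent chosen to stop one process may stop two, and whoever interprets the loss then overvalues the first. A mutation against self-association of the RNA export protein Rev also misplaces it in the cell, exaggerating the need for self-association.

Relish has a comparable complication. It can be required with Dorsal for Spätzle-induced Drosomycin reporter activity, even though upstream Imd components aren't. That isn't seen everywhere, and someone assigning pathways should check it against an upstream knockdown.

But the mistake lies in attributing the lost signal, and nobody here will attribute it to anything. If some Toll-driven expression disappears as well, I still have dim lysate, which is all that the exercise needs. A new dsRNA would buy nothing. I'll use the Relish stock as usual.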